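When damage weakens a label, whatever is most damaged becomes hardest to find.

Zebrafish livers normally stain with streptavidin, which binds their biotin. Those overproducing UHRF1 lose the stain as larvae age, probably because liver functions decline, although a fluorescent transgene shows that the organ is still there.

Myelin sheaths deprived of their axons can persist as bright fragments linked by faint membrane. Confocal images can miss the links, probably for lack of sensitivity, whereas two-photon imaging can reveal them. The cases share a measurement problem, whatever their mechanisms.

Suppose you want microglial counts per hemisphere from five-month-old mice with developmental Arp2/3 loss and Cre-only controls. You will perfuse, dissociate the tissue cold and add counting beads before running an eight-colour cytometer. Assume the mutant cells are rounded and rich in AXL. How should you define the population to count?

Any definition must survive the change being studied, or cells that fade will be recorded as lost.

| Object | Usual signal | Possible false conclusion |
|---|---|---|
| Altered liver | Streptavidin | The organ is absent |
| Degenerating sheath | Confocal fluorescence | The membrane is gone |
| Mutant microglia | Bright CD11b | The cells are depleted |

The particular fact to learn is that these microglia can stay CD45-low despite looking reactive, while forming CD11b-high and markedly CD11b-low populations. It comes from one model and has no proven cause.

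Begin with live, single CD45-positive cells, and exclude CD3, CD19, Ly6C and Ly6G. Don't require P2RY12 or TMEM119, which can also fall. Find CD11b background using a control lacking only that antibody, then inspect the entire range. If the CD45-low band splits, count both populations, and report their sum and low/(low + high) for every mouse.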